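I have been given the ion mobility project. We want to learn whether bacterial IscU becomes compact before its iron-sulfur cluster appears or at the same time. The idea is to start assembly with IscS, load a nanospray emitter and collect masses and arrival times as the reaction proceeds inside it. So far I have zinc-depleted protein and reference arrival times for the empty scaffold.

The chemistry happens inside the emitter, so I need a spray solution in which IscS works. I would normally reach for ammonium acetate, but it inhibits cluster assembly. I could end up calling a conformer a long-lived intermediate when it is merely waiting for sulfur. Sharp peaks would give me no warning.

I will move both proteins into oxygen-free 200 mM ammonium formate, pH 8.0, and record the reference arrival times again there. I will hold IscS at one per fifty IscU, since extra enzyme crowds the spectrum with +32 Da sulfur adducts.

Formate also costs some activity, and mobility data cannot tell me how much. Before booking the instrument, I will run two anaerobic cuvettes with identical reactants, one in formate and one in 50 mM Tris, 150 mM NaCl, pH 8.0. Dividing the initial 456 nm slope in formate by that in Tris gives the fraction of the rate retained. I will then check the emitter time course against the formate cuvette and describe all timings as specific to that buffer.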